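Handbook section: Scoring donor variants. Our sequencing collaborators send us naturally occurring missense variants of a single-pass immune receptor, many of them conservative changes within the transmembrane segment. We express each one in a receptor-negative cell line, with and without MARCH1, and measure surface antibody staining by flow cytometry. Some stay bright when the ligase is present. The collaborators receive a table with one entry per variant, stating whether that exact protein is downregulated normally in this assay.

Resistant transmembrane mutants cause trouble when they are used to argue that a ligase requires the native residues. The introduced residue may simply interfere, so that argument needs a test in which the whole helix is replaced with a featureless one. This table asks only how each donor's protein behaves. A variant that escapes through interference has still escaped, so use the standard comparison.

1. Run the wild type and a resistant tail truncation in every batch. They show what full and absent responses look like that day.

2. Stain receptor-negative cells alongside the samples, because the calculation needs a measured background.

3. Gate on live single cells with matched levels of the ligase or empty-vector marker. Otherwise, poor delivery of MARCH1 could pass for resistance.

4. Inspect each variant's staining without ligase. If it is near background, enter it as poorly expressed and leave it unscored, since there is too little signal to measure a fall.

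5. Calculate susceptibility as 1 − (log P − log B)/(log M − log B). P is the geometric mean staining with ligase, M is that without ligase, and B is that of receptor-negative cells. This puts variants on a common scale, where zero means no loss and one means loss down to background.

6. Repeat in independent transfections and compare with both controls, so that ordinary variation between runs is not scored as partial resistance.

7. Enter the score, its spread and the baseline expression under the exact substitution. Another amino acid at the same position may behave differently and needs its own measurement.

8. Send the table with each scored variant marked as normal, reduced or resistant. State that the ligase was overexpressed, because the response may differ at natural levels.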